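Seeing more actin cups in gadolinium-treated Hydra, a hurried observer would report that the animals take up more fluid. Cups are only the opening move in engulfment, however, and dye-filled vesicles show no detectable rise. The cups may abort, or the vesicles may be too weakly acidic to reveal the dye; the matter is unsettled.

The transferable point is that an intermediate cannot certify an end product. Conclusions that assume the product was made inherit that uncertainty.

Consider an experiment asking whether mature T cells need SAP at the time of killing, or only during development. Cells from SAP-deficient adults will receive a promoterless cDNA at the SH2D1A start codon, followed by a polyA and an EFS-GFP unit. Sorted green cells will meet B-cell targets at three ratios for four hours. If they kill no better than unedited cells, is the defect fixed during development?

GFP corresponds to the cups, and SAP protein to the filled vesicles. The argument requires that SAP was supplied and failed to help, but fluorescence establishes only that the donor arrived. Restoration would be overestimated, and a reversible defect could be declared permanent.

Indeed, this construction can produce essentially no SAP while about half the cells express GFP. The internal promoter may inhibit the native one, regardless of the intervening polyA. That mechanism is untested and the evidence narrow, but the proposed result would support no claim about development.

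The experiment needs a single transcript under native control: cDNA lacking its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. At SH2D1A this restores normal expression and makes GFP a faithful guide. Stain the sorted cells beside healthy and unedited controls, and interpret killing only once their SAP intensity matches that of healthy cells.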